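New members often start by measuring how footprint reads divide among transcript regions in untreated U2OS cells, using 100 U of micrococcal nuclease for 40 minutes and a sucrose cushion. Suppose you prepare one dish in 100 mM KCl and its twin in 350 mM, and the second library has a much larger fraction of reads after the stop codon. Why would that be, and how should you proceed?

High salt raises the 3′UTR share in mild digests, to as much as a quarter of mRNA reads, and heavy digestion brings it down. The fragments co-purify with ribosomes. Salt possibly spares them by softening the digestion, but that explanation is unproven, and they could be either loosely ribosome-protected or incompletely cut RNA.

1. Confirm the pattern yourself, because it varies between labs. Split cells before lysis into your two original conditions plus 350 mM with 600 U for 2.5 hours, so the starting material is shared.
2. Isolate ribosomes identically and sequence duplicates, so you can judge ordinary variation.
3. Look for a drop larger than that variation. This tells you which setting to adjust, though not why it works.
4. If nothing differs, shift the dose range, since every tube may be overdigested or underdigested. Keep your usual method if that also changes nothing.
5. Avoid calling these reads translation, because counts cannot establish it.
6. For routine work, take lower salt or fuller digestion, and fix salt, detergent and digest so that samples stay comparable.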